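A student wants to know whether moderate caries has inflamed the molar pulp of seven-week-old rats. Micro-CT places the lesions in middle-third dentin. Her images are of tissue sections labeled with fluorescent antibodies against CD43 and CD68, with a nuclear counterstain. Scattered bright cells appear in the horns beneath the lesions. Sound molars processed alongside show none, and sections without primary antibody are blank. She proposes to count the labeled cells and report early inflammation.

Question 1. When is a bright pulp horn poor evidence of inflammation?

It is poor evidence on T2-weighted MRI of young rat molars. Sound horns are nearly always bright on those scans, and horns beneath moderate caries look similar, so the appearance neither demonstrates nor excludes early pulpitis.

Question 2. Does that concern apply to her images?

It does not, because she is looking at antibody-labeled sections. Her signal marks inflammatory cells, whereas T2 brightness reflects the amount and state of tissue water. Her sound horns have no labeled cells, and the blank controls argue against autofluorescence or stray binding of the secondary antibody. The ordinary interpretation holds, and a sparse infiltrate is what moderate caries would be expected to produce.

Question 3. How should she proceed?

She should count as planned. With slide identities hidden and imaging settings fixed, she can record labeled, nucleated cells per unit area of horn and compare carious with sound teeth, treating each rat as the experimental unit. A consistent excess beneath lesions supports early pulpitis.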